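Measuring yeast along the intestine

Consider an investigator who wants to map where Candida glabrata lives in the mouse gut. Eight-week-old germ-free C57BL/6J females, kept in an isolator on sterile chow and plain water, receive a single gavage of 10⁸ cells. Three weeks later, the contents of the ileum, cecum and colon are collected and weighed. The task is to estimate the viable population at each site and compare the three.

Standard dilution plating is appropriate. Special provision for scarce yeast is needed in untreated mice with a resident microbiota, where cecal carriage may be near 10³ CFU/g or end within days. Those outcomes vary among laboratories and must be checked with a local pilot. These animals, however, were germ-free. With no bacterial competitors, the yeast can be expected to reach high numbers on plain water.

Homogenize each sample in a known volume of buffered saline, prepare a broad tenfold series, and spread measured volumes on yeast agar. Choose plates bearing roughly 30 to 300 colonies, and calculate:

CFU/g = colonies × dilution factor × homogenate volume ÷ (plated volume × sample mass in grams).

Compare log counts between sites, treating samples from the same mouse as paired and allowing for cage effects. Confirm through routine isolator monitoring that bacteria remained absent. The resulting map describes the yeast living alone in the gut, and it should not be used to predict burdens in conventional animals.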